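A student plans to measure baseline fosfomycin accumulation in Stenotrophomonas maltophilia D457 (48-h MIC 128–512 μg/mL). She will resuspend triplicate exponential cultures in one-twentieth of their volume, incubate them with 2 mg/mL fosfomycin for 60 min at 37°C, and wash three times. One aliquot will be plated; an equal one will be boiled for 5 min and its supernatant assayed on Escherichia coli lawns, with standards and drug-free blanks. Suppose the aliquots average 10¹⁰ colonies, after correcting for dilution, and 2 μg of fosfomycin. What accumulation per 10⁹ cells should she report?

She should report 0.2 μg of fosfomycin per 10⁹ cells. The two aliquots are equal, so the 2 μg came from 10¹⁰ cells, and dividing by ten gives the value.

The loading concentration is about 4 to 16 times the MIC, which raises the question of whether the drug damages the cells she is counting. To distort the result, it would have to kill or permeabilise a substantial fraction within the hour. That is unlikely here. Fosfomycin blocks the synthesis of peptidoglycan precursors, so lysis depends on continued growth. An hour allows only roughly one doubling of this organism in good conditions, and a twentyfold concentrated suspension will grow much less. The MIC describes inhibition of a small inoculum over two days and does not imply rapid killing of a dense one.

The colony count, taken after the same exposure and washes, is therefore a reasonable denominator. She should give the result as 0.2 μg per 10⁹ CFU after 60 minutes at 2 mg/mL, with the standard deviation of her triplicates.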